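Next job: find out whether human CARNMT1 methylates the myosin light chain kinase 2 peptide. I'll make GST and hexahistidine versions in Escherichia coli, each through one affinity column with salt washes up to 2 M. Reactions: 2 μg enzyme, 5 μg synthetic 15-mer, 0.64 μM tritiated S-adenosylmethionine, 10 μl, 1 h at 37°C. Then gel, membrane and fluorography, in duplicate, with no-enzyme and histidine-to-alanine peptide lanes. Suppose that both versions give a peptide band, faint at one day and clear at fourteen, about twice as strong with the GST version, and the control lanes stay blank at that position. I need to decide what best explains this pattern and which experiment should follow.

A band that needs fourteen days to become clear represents little methyl transfer, and each enzyme has been through only one column, so a trace of an E. coli methyltransferase is worth considering. To explain this result, though, it would have to follow both tags through different resins, survive 2 M salt, and methylate a human peptide only when its histidine is present. E. coli has no known protein histidine methyltransferase, whereas CARNMT1 already methylates the histidine ring of carnosine. That makes contamination a remote explanation, and the blank no-enzyme lane excludes label simply sticking to the peptide.

The faintness is unsurprising. Each reaction has only 6.4 pmol of S-adenosylmethionine against roughly 3 nmol of peptide, so at most about 0.2% of the peptide can be labelled, and tritium fluorography is slow. A twofold difference between versions could easily come from their active fractions or the tags, and needs no special explanation.

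The best reading is that CARNMT1 itself methylates this peptide at the histidine in vitro, apparently at a modest rate. Next I'll identify the product, using a longer incubation with excess unlabelled S-adenosylmethionine, roughly 100 μM or more. Tandem mass spectrometry should place a 14 Da addition on the histidine. Hydrolysis and comparison with methylhistidine standards will then show which ring nitrogen is modified, with Nπ expected from the enzyme's action on carnosine.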